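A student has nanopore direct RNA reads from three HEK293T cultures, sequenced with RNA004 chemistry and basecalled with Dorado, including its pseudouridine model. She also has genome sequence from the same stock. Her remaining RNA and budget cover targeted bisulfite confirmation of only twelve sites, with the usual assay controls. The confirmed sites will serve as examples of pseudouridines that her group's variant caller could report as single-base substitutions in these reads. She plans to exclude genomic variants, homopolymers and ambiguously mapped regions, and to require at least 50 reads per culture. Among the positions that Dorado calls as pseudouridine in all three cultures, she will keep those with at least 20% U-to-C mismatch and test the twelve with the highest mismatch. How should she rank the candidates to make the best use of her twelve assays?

The twelve sites have a narrow job, which is to show that pseudouridine can look like a substitution to a variant caller. Choosing the highest mismatches would give a biased picture of pseudouridines in general, but she is not estimating how common or how typical the effect is. A variant caller responds to reads carrying an alternative base, so she is selecting for the very property she wants to illustrate.

What else could put a C where the reference has a U? A real DNA variant is the obvious candidate, and genome sequence from the same stock lets her remove those. Reads from a paralog and errors in homopolymers are covered by her other exclusions. Antisense A-to-I editing can masquerade as U-to-C in unstranded cDNA data, but direct RNA sequencing reads the original strand. Chance errors are unlikely to reach 20% at a site covered by at least 50 reads per culture and called in all three.

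A harder problem is that the mismatch and the Dorado call both come from the same disturbance in ionic current. Another uridine modification, a modified neighbor or an awkward sequence could produce both, and would do so reproducibly. Their agreement is therefore not independent proof. Bisulfite, however, forms an adduct with pseudouridine that causes a deletion during reverse transcription, so it tests the identity of the base by different chemistry. An impostor should cost her one assay without becoming a false example. Adjacent uridines can blur the position of that deletion, but excluding homopolymers removes the worst cases.

Would ranking by Dorado's modification fraction be safer? Its pseudouridine model scores bases that were called as U, so reads miscalled as C contribute no pseudouridine call at that position. The fraction thus leaves out the reads she cares about most. It could also favor heavily modified sites that are basecalled correctly, which might confirm beautifully and never trouble the variant caller.

She should go ahead as planned and test the twelve eligible sites with the highest U-to-C mismatch. Some may fail to confirm, but I am fairly confident that this ranking suits her purpose best.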